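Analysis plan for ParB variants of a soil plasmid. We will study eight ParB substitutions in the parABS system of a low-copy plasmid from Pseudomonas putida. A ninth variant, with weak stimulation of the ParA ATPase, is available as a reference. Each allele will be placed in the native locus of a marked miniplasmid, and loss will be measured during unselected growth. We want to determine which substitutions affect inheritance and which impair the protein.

A mild native-locus phenotype will be treated as leaving protein function unresolved. In E. coli mini-F, SopB variants that stimulate their ATPase poorly add little loss in cis, yet raise it hundreds of times when the operon is supplied from a separate plasmid at about tenfold the native level. Whether other partition systems behave this way is unsettled, so we will run both layouts and calibrate the second.

For the trans layout, each parAB allele will be cloned with its ribosome-binding site under an unrepressed promoter on a compatible low-copy vector that replicates in P. putida. The test plasmid will retain parS and lack parAB and any functional addiction module. We will initially aim for the elevated expression used with mini-F, since native levels might not expose defects.

Cultures will be pregrown with selection for all resident plasmids, then diluted into defined medium without selection for the plasmid being followed. Timed samples will be plated on LB and replica-plated to selective agar. Loss per generation will be calculated as 1 − (P/P0)^(1/n), where P0 and P are the carrier fractions before and after n generations. Each construct will have at least three assays, with wild-type, partition-free and cis controls, and ParA will be immunoblotted.

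Before building the full trans panel, we will test wild type and the weak reference. A working assay should keep the test plasmid fully stable with wild type, and separate the reference from wild type more than the cis assay does. If either condition fails, we will first measure protein levels and try adjusting expression.

Effects on natural inheritance will be reported from cis rates alone. Once both calibration conditions are met, the eight substitutions will be ranked for impairment by their trans loss rates relative to wild type.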